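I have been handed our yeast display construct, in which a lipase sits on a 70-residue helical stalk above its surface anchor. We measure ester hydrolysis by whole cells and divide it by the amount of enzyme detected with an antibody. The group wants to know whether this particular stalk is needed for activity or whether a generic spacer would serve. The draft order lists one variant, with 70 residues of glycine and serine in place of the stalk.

If that variant failed, what would I know? A helix spans about 1.5 Å per residue and an extended chain about 3.5 Å, so keeping 70 residues still changes the geometry. A flexible spacer can be too long as well as too short, and one half that size might work where this one fails. I will order 5, 38 and 70 residues, assay them beside the original, and judge from the best performer, since I cannot predict the optimum. One full rescue would show that activity here does not require the stalk's sequence.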